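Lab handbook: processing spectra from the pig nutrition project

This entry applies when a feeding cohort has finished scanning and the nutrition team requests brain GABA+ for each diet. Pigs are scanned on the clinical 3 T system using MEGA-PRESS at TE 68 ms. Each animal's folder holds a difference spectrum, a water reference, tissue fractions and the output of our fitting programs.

1. Display cohort-average data, components, baseline and residual for each program. This check matters most. Without a macromolecule term, GABA can expand over both macromolecules and an extraneous 3.2 ppm signal, so the smallest residual may accompany the poorest estimates.
2. Set aside fits with GABA covering 3.2 ppm or a baseline lifting under 3.0 ppm. The former probably read high and the latter low. Leftover residual peaks are acceptable.
3. Where possible, rerun with a stiff baseline and a 3.0 ppm Gaussian (two protons, 14 Hz at half height), because macromolecules form about half the peak. Report it summed with GABA. Repeat step 1, as it too can capture the extraneous signal.
4. Rank-correlate water-referenced, tissue-uncorrected values with grey matter fraction, omitting bivariate outliers. Sound estimates should reflect grey matter's higher GABA content.
5. Resample pigs to compare the correlations, and distrust a clear loser. Even 60 animals leave about ±0.25 of uncertainty, so small cohorts depend on the plots.
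6. File those plots with the results, because these rules derive from adult human data and need confirming in pigs.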